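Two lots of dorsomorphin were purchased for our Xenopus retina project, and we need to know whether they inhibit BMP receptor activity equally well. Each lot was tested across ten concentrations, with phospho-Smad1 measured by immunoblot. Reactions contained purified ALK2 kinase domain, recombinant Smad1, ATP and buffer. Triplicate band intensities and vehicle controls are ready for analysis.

The natural first step is to fit vehicle-normalized phospho-Smad1 against concentration and compare IC50 values, and we will do exactly that.

In animal caps, BMP inhibitors, notably truncated type II receptor, can also suppress Activin/Nodal signaling and thereby favor retina. There, both phospho-Smads need measuring, Smad2 limits the dose, and none may prove selective. Our purified reactions contain no Activin/Nodal pathway, so the curves can run to full inhibition.

Cellular findings vary between laboratories, so later users should check selectivity in their own tissue.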